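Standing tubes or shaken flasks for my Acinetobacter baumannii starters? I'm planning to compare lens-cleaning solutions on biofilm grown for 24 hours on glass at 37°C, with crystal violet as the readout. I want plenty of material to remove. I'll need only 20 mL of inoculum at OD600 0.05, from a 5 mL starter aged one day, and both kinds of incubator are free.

Best answer: People usually worry that standing cultures yield too few cells, but you need so little that even an OD of 0.2 would suffice.

The real issue is that you are choosing the environment the cells will have just left. Its effects can linger even when everything afterwards is identical. Human stem cells, for example, can turn into blood vessel progenitors more or less completely depending on their previous growth medium, for reasons still unknown. Your starter is that previous environment, and the wrong one will leave sparse biofilm on which good and mediocre cleaners look alike.

Use the standing tubes. With this organism they give much more biofilm on glass than shaken cultures, even after both are brought to one OD. Leave a fresh colony in low-salt LB for about 24 hours at 37°C, then mix, read the OD and dilute promptly to 0.05. Don't freshen the culture on a shaker first, since that could undo the benefit, and treat all starters alike.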